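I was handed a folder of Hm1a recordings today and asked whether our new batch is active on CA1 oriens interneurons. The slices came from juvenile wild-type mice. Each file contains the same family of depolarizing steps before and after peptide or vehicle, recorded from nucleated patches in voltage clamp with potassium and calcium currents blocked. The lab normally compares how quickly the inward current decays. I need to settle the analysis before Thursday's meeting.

The essential step is to measure sodium current inactivation at the same test voltage before and after peptide in each patch. I will subtract leak, fit the decay, and divide the current remaining at a fixed delay by the peak. Slower decay and a larger remaining fraction, beyond any change in vehicle, would show activity.

Do the steps themselves worry me? They would if someone had counted spikes during long current injections in intact neurons. Those counts can miss Hm1a, probably because the injection bypasses dendritic amplification of synaptic input. I would then want synaptic shocks set for roughly 50% firing and held constant through the wash-in.

These files, though, come from voltage-clamped patches. They report the channel current directly, so detection does not depend on dendrites or on crossing spike threshold. The lab's usual analysis is right, and I will use it. I will exclude patches with unstable leak or poor clamp, check rundown in the vehicle files, and bring the paired decay measurements on Thursday.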